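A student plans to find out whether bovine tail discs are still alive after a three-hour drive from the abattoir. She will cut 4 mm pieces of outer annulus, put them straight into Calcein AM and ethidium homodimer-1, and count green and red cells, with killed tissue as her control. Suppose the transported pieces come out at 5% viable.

**Which detail makes that reading unsafe?**

The outer annulus is stained directly. In bovine discs this leaves most live cells unlabelled while damaged cells turn red, so healthy tissue scores as nearly dead.

**Would her control reveal this?**

No. Killed tissue lacks green anyway. Only a fresh live control exposes the missing signal.

**What should she change?**

Collagenase pretreatment brings healthy readings to about 90%. She should give transported pieces, fresh live controls and killed controls 1 hour at 37°C in 1 mg/mL Collagenase P, then stain.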